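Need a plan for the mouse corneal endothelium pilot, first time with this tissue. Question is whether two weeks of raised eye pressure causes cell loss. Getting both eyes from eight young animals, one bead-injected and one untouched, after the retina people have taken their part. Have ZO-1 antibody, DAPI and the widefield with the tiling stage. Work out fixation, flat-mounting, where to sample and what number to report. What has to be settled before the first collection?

Settle the handover first. Ask the retina group whether they fix whole globes or dissect fresh, and get the cornea promptly with a scleral rim, untouched inside and never dry. Agree on pressure readings for both eyes, a minimum rise for inclusion, an orientation mark and coded tubes. Practise on spare eyes to check that ZO-1 survives their fixation.

1. Fix. Start with 4% paraformaldehyde for 20 minutes at room temperature. If they fix globes for longer, ask to remove the cornea early. If junctions stain poorly, try cold methanol for five to ten minutes on fresh tissue.
2. Stain. Remove the lens and iris, holding only the rim. Block for an hour in 5% serum with 0.2% Triton, then incubate in ZO-1 at about 1:100 overnight at 4°C. Wash, add secondary and DAPI for two hours, and wash again. Choose a fluorophore distinct from the beads.
3. Mount. Make four radial cuts and lay the cornea endothelium up in antifade under a coverslip. Flatness matters on a widefield, so lengthen the cuts if it domes.
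4. Sample. Tile at 10x for a map, then take short 40x stacks of four central fields and four peripheral ones at a fixed distance from the limbus. Avoid folds, cut edges and the needle track by rules set beforehand. Count about 100 cells per field from ZO-1 outlines, since DAPI also picks up stromal nuclei.
5. Report. Make central cells per mm² your primary outcome, expecting roughly 2,000 to 3,000 in controls. Average fields within each eye, plot all eight pairs, and give the mean paired difference with its 95% confidence interval. Peripheral density and percentage of hexagonal cells are useful secondary measures.

Measure corneal diameter before cutting, because young eyes can stretch under pressure, lowering density without cell loss. An untouched eye also can't separate pressure from injection or bead injury, so if you see loss, add sham injections next time.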